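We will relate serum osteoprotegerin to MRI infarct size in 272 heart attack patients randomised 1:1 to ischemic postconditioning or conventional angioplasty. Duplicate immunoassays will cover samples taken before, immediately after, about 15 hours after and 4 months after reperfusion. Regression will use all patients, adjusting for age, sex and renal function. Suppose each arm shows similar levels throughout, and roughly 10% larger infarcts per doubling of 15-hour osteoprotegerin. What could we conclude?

Because half the patients receive postconditioning, we first consider whether the arms can be combined. Pooling would mislead if the intervention shifted osteoprotegerin levels or changed their relationship with infarct size. Here, levels are similar at every sampling time and the slope is about the same within each arm, so mixing the arms cannot have created the association. Even if postconditioning reduced infarct size overall, that would mainly add scatter. The pooled time course and regression therefore represent both groups, with better precision than either alone.

We will report the pooled slope with its confidence interval and describe it as an association, since osteoprotegerin is measured after the injury and is not itself randomised. For scale, a fourfold higher level would correspond to an infarct roughly 21% larger.

Provided that interval excludes zero, we would conclude that higher osteoprotegerin 15 hours after reperfusion accompanies larger infarcts, by about 10% per doubling, after accounting for age, sex and renal function, with either reperfusion strategy.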